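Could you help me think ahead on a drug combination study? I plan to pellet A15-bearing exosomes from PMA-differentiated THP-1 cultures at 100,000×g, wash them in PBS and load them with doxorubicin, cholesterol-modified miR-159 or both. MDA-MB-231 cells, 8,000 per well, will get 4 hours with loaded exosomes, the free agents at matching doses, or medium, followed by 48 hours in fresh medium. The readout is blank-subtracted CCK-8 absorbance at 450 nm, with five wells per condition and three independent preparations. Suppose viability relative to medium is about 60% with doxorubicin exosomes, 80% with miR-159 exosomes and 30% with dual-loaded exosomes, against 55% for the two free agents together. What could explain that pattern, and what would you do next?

CCK-8 reports dehydrogenase activity, so it reflects both killing and slowed growth. A15 binds integrin αvβ3, which can help exosomes deliver cargo during a short exposure. Independent effects should multiply, giving 0.60 × 0.80, or 48% viability, and your 30% is well below that.

Could the vesicles themselves be responsible? At equal vesicle doses, the miR-159 arm suggests that they cost at most about 20%. Even that worst case would only take the free combination from 55% to 44%. A shared carrier effect is also counted twice in the 48% prediction, so correcting for it would strengthen the apparent interaction.

The likely explanation is therefore that exosomes improve delivery and miR-159 sensitises the cells to doxorubicin. If the pattern holds across your three preparations, I would next run a dose matrix at constant vesicle number, with empty and scrambled-miRNA exosomes as baselines, to quantify synergy. Then measure cargo uptake and miR-159 target knockdown to test the mechanism, and use annexin V with cell counts to separate death from arrest.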